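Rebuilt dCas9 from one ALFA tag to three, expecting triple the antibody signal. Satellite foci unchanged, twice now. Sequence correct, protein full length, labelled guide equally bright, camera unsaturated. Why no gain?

Most likely three tags are too few. Three adjacent ALFA tags give about the same antibody signal as one, possibly because bulky reagents crowd each other on such a short array. The two arms of an IgG or Fc-fused nanobody can also occupy neighbouring tags. Your checks make poor dCas9 binding unlikely.

I'd rebuild with six tags at each terminus and detect with an Fc-fused anti-ALFA nanobody and fluorescent secondary. With that detection, signal rises almost in proportion from three tags to twelve, so expect several times your present brightness. Don't go to twelve at each end, which labels more weakly with more background, perhaps by impairing dCas9. Five-residue glycine-serine linkers are fine but add no signal themselves, and whether longer ones help is uncertain. A directly labelled nanobody is unlikely to reveal a gain from three tags either.

The gain may vary with the target, so compare old and new proteins at equal molarity. Include a no-guide control and compare background-subtracted antibody/guide ratios at identical settings. Check absolute brightness too, since weaker DNA binding can hide behind a good ratio.

The second possibility is that antibody supply or penetration is limiting, because satellites pack many targets into dense chromatin. While you clone, try four times the primary and, separately, four times any secondary, plus an overnight incubation at 4°C. A gap opening between the constructs would support this. Bright rims with dim centres in large foci suggest poor access, which shorter fixation should help.

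If twelve tags show no gain either, bind equal amounts of each protein to beads through another handle, such as a His tag, and compare antibody binding. Equal signals suggest the tags are masking one another or lying against dCas9. A clear gain on beads points to the nuclear preparation or to dye quenching in crowded foci, which you can test by mixing in unlabelled secondary.

If you mainly need brighter spots now, try an HRP secondary with tyramide on your existing protein before cloning again.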